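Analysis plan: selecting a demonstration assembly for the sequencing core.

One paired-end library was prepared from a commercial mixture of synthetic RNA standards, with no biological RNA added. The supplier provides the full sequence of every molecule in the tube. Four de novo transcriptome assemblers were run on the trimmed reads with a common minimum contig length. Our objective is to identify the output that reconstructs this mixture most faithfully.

We will align contigs to the supplier's sequences and compare full-length recovery, extra copies and false joins, as usual.

Unknown transcripts would require more care. RSEM-EVAL favors completeness and, despite penalizing size, tolerates duplicates and misassemblies, while TransRate can nearly reverse its ranking. Either alone largely fixes the winner. Because findings vary between labs, analysts should then check both for agreement and decide using separate measures of intact genes and redundancy.

Here every true sequence is known, so no proxy score is needed and direct alignment will decide.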